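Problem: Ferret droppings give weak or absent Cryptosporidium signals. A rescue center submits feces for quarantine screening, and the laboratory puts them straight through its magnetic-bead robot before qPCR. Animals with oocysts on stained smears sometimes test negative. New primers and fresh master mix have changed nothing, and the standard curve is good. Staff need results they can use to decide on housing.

Give every sample a solvent wash ahead of the kit. Fecal inhibitors can survive bead purification, and replacing reagents leaves them in the extract. The wash dissolves lipids but little DNA.

In a fume hood, add 1 mL of 2:1 (v/v) chloroform:methanol to 100 mg of homogenized feces in a resistant tube. Mix hard for 30 seconds, vortex for 10, and spin for 5 minutes at 2,000 rpm. Send both liquids to halogenated waste, retaining all solids, even at the interface. Dry at 40°C for 10 minutes, or until solvent-free, then extract normally.

Cat samples gain roughly three to four cycles, but support is narrow, so pilot ferret aliquots with and without washing, stored as usual. Spike reactions with a fixed amount of unrelated control DNA and subtract the same run's mean water Ct from each extract's Ct. Switch if this delay shrinks and smear-positive samples amplify no later. Continue spiking, and dilute or repurify negatives delayed by more than three cycles before releasing any ferret from quarantine.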